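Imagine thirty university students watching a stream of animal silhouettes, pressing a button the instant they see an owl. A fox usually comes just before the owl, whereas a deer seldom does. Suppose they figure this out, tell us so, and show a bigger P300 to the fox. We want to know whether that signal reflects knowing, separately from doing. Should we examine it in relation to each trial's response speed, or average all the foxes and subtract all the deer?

Most people would subtract the averages. But that compares mostly fast trials with mostly slower ones. Equate speed and the waveforms can largely overlap, while quick and slow fox trials can differ much as fox and deer did. The signal probably follows use of the cue. Not every lab gets this pattern, so take the first option and look for yourself.

Use late trials from students who state the rule, measuring parieto-occipital voltage 300 to 600 milliseconds after the cue. Within each student, pair foxes and deer with response times less than 5 milliseconds apart, then try 10 and 15. Also compare the fastest and slowest thirds of fox trials.

Now comes the crucial control. Draw equally few unmatched trials from the same students, apply the same test, and compare effects with confidence intervals. If that effect vanishes too, matching has taught you nothing.

An effect that survives matching carries information beyond speed. If it holds unmatched, clearly shrinks when matched, and fast foxes give bigger P300s, report it as tied to performance.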